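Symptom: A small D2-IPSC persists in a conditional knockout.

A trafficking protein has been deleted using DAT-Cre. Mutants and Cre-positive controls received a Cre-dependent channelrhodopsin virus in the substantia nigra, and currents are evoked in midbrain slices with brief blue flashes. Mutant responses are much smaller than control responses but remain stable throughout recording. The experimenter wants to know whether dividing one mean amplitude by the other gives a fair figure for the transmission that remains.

The ordinary ratio is appropriate here. It becomes misleading with electrical stimulation, which recruits norepinephrine axons that escape the deletion and add to the D2 current. That case calls for suppressing them with UK14,304 and reversing the effect with idazoxan. In this preparation, however, light excites only neurons that express the opsin under DAT-Cre control. Norepinephrine axons are not stimulated, so those drugs are unnecessary.

Proceed with the standard comparison.

1. Confirm that opsin expression and light-driven firing are comparable between genotypes, since weaker excitation would resemble a release defect.
2. Include AMPA, NMDA, GABA-A and GABA-B antagonists in the bath. Take a single cell from each slice, and let it settle for at least five minutes after break-in.
3. Deliver the same light train once a minute, holding intensity, pulse width and illuminated area constant. Take the mean of three stable peaks.
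4. Establish that sulpiride eliminates the small current, and separately that tetrodotoxin does, to show that it requires D2 receptors and action potentials.
5. Apply 1 and 10 µM dopamine in separate recordings and divide the currents by cell capacitance. Similar values across genotypes argue against a postsynaptic explanation.
6. Reduce the cells from each mouse to one mean, then calculate 100 × mutant mean / control mean. Resample mice to obtain a bootstrap confidence interval.

Report this figure as the percentage of light-evoked D2 transmission remaining. Amplitude may not be proportional to the amount of dopamine released. The persistent current also does not establish that release can happen without the trafficking protein, because some protein may outlast the deletion.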